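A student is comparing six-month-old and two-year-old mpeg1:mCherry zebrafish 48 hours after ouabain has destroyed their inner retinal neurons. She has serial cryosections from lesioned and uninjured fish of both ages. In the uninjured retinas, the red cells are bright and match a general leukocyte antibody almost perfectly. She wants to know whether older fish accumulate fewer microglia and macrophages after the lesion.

Question 1. Does the match in uninjured fish justify counting red cells throughout?

Answer. It does not, because the reporter fails specifically after injury. Many apparent macrophages are then mCherry-negative, perhaps because new arrivals express it slowly or activated cells turn it down. She cannot assume that both ages lose the same share.

Question 2. What should she measure?

Answer. She should stain for L-plastin and tally intact nuclei surrounded by stained cytoplasm, without demanding mCherry as well. She should compare ages using 100 × count / length in µm, measured along the base of the outer nuclear layer. The missed share has no established value, so she should calculate it for each age as 1 − (double-positive cells / L-plastin-positive cells).

Question 3. When may she call these cells microglia and macrophages?

Answer. L-plastin marks other leukocytes too, so she first needs neighbouring sections to show few Mpx-positive cells and, by H&E, mostly irregular, vacuolated cells with ingested debris. If neutrophils are common, she should subtract their density or report total leukocytes.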